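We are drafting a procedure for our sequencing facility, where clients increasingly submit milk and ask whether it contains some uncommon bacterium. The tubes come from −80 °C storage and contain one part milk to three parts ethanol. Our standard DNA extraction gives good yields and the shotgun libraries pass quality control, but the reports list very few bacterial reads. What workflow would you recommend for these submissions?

Make selective host lysis your starting choice. Those good yields are mostly animal DNA, which leaves rare bacteria barely sampled. Preservation in 75% ethanol need not prevent depletion from raising their share.

Validate each new target, because the supporting evidence extends to only one species and one kit. Process paired portions with and without depletion, and include milk spiked before preservation as well as unspiked milk. Accept the workflow when target reads per million improve and are clearly above background.

At the bench, pellet 4 mL of well-mixed, thawed material at 16,000 × g. Replace all the supernatant with 200 µL of PBS and resuspend. Follow HostZERO through host removal before milling, precooled, for 3 minutes at 50 Hz. Yields will drop, so specify 50 µL of TruSeq Nano input whenever DNA falls below 2 ng/µL. Report Kraken2 hits after BLAST confirmation and comparison with kit blanks, particularly for Pseudomonadaceae, which reagents can supply.

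Reserve undepleted material for clients studying Staphylococcaceae, Moraxellaceae, rare families or resistance genes, and skip depletion when they want free DNA.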